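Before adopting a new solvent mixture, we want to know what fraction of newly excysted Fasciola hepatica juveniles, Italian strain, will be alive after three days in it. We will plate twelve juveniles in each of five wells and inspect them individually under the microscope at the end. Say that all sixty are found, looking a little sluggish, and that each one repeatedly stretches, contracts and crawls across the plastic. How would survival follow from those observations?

Start from what an observer can see. Each of the N flukes is either moving, still but alive, or dead. Call those numbers M, S and D, so that N = M + S + D. True survival is (M + S)/N, whereas a movement count gives M/N. The movement count therefore understates survival by S/N.

That error can be very large. Niclosamide, for instance, stops all movement in cultured juveniles of this strain, although most still stain as alive after three days. Watching supplies only the sum S + D, so whenever still flukes are to be called dead, a viability stain such as fluorescein diacetate with propidium iodide is needed to split it.

Here, however, every plated fluke is accounted for and crawling. With M = N = 60, the sum S + D is zero, and so is the error. Sluggishness changes nothing, because a fluke that clearly moves is alive at any speed. There are no still animals for a stain to classify. Use the ordinary count and report 60 of 60, or 100% survival at three days.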